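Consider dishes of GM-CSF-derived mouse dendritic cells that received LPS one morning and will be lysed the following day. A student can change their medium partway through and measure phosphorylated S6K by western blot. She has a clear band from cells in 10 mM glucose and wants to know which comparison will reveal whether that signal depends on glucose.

The band reports mTORC1, which AMPK inhibits when energy runs short. ATP supply is the sum of glycolytic and respiratory production, and in these cells nitric oxide suppresses the second term.

Substituting galactose shrinks the first term but also stops nitric oxide production, enlarging the second. Supply remains adequate, AMPK stays off, and the band persists. Reducing glucose without a substitute leaves a deficit, so AMPK activates and the band fades.

She should therefore compare 10 mM with 0–2 mM glucose, add no other sugar, and confirm increased pACC in viable cells.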